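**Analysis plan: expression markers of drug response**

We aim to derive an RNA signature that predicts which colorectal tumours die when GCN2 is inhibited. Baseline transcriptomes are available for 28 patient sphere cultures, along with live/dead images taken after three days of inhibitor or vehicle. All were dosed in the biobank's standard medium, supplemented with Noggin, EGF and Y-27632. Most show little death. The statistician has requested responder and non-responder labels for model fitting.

Retest the negative cultures with and without Y-27632 before assigning any labels. This survival supplement can erase the core death caused by GCN2 inhibition, so a model fitted now could learn from sensitive tumours mislabelled as resistant. Support for the effect is thin and laboratories disagree, so we will check it in our panel.

Spheres will compact for about three days, be washed, and receive drug or vehicle in each medium for 72 hours. Both media will stay rich, since cores become nutrient-limited unaided. We will verify that withdrawal preserves viability, size and compaction, and include a responsive TP53 wild-type control.

Core and rim death will each be scored as integrated density − (object area × mean background). Labels will come from drug versus vehicle without Y-27632, with core apoptosis confirmed by cleaved PARP.

TP53 status will enter the model because killing seems to need functional p53, and the signature might otherwise merely detect its loss. Persistent negatives must show blockade of starvation-induced ATF4 before being labelled. Death under glutamine restriction will not determine labels, as laboratories see both killing and protection.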